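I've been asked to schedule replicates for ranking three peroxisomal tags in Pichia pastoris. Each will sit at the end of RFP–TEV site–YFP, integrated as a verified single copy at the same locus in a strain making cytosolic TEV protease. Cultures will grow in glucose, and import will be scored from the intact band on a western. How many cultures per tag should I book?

Copy number would be the usual worry with Pichia clones, but these are all single integrants. What bothers me is that we read the product at the end and assume it was all made before transport. If transport takes whole complexes, a catalyst can travel with its substrate and make more product afterwards. Replication can't remove that bias.

In budding yeast, imported reporter can still be cut, probably because TEV comes in attached to it. Pichia peroxisomes also admit folded proteins, so I suspect that our blots would compress the differences, and I'd be buying precision for a false tie.

I'll book a confocal pilot before fixing numbers. RFP can't leave a peroxisome once freed there, so its position tells me which event came first. Using YFP to find the organelles, I'll take B as peroxisomal over cytosolic mean RFP, after background subtraction. I'll estimate the peroxisomal volume share v in our own cells and calculate the imported fraction, Bv/(Bv + 1 − v). If cutting continues inside, this should exceed the intact fraction on a parallel blot. The scatter in imported fraction between independent cultures will set my replicate count.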